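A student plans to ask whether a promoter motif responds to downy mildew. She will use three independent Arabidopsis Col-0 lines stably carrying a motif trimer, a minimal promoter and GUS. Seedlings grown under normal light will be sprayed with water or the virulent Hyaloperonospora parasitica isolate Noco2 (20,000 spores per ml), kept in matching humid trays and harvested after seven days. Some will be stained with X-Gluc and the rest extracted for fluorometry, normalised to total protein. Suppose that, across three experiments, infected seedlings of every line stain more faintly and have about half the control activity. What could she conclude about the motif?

Let's imagine we report that infection represses the motif, and we turn out to be wrong. Three lines rule out an insertion-site quirk, and matched trays cover spraying and humidity. What could still have fooled us?

We might have measured dying tissue. To halve activity that way, we would need to lose something like half the expressing cells while still extracting comparable protein. But Noco2 on Col-0 is a compatible infection by an obligate biotroph, which feeds from living cells without provoking the hypersensitive response. At seven days we expect sporulation on largely living tissue, perhaps with some yellowing. Dead cells would also lose soluble protein along with GUS, so normalisation would partly cancel the loss. Unless the seedlings visibly collapse, death is an unlikely explanation.

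Next we look at the denominator, since our extract includes pathogen protein. For dilution alone to halve the ratio, the oomycete would have to supply about half the total protein, which is implausible at this stage. The staining is also fainter, and that doesn't depend on protein normalisation.

Finally, we have assigned the response to the motif, although we measured a whole construct. A minimal promoter usually gives very little activity alone, so a clear signal should come mostly from the trimer. Infection could lower expression more broadly, but a general halving relative to total protein is a lot to ask of living tissue. An unrelated promoter driving GUS would check that, and a mutated trimer would confirm the sequence dependence.

So we can accept the straightforward reading: virulent downy mildew infection lowers expression from the motif reporter about twofold at seven days under normal light, supporting a motif whose activity is negatively regulated during infection. We can't yet say whether a repressor binds or an activator is lost, whether the effect is direct, or whether the motif behaves this way in its native promoters.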